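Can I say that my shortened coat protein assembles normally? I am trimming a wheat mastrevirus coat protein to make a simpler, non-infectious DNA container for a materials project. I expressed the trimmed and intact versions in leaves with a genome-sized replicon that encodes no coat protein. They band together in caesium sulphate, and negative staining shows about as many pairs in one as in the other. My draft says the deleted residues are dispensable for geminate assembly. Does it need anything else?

That sentence could declare a completely defective interface normal. Genome-sized DNA supports "doubles", in which two separate isometric shells lie together, and these can be plentiful when geminate assembly has failed. Matching bands support DNA packaging, but density tells you little about how shells meet.

Have someone code your images, and learn the distinction on the intact protein first. Accept a pair as geminate (G) only when a straight boundary runs right across it. Two round profiles without that boundary make a double (D). Tally singles (I) and uncertain objects separately. Compare G/(G + D + I) and G/(G + D) between preparations handled alike, since doubles seem to come apart easily. If you find no geminates among n particles, give 3/n as the approximate 95% upper limit.

Keep "dispensable" if real geminates match the control frequency. If they occur only in the control, your deletion allows shells but disrupts their interface. Evidence from mutants is thin and comes from one virus, so let your own images decide. Until then, write "paired particles".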